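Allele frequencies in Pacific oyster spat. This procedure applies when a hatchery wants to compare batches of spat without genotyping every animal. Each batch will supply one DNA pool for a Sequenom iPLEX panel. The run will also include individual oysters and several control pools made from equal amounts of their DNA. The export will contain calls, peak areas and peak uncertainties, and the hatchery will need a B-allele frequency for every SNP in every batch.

Ratios of raw areas can carry avoidable scatter into a calibration. In Black Tiger shrimp, subtracting each peak's uncertainty can sharply narrow homozygote clusters while leaving heterozygotes almost in place. Because this is a different panel, build the calibration both ways.

1. Prepare the subtracted version for individuals and pools alike, so that they share a scale: x = area_A − uncertainty_A and y = area_B − uncertainty_B. Keep a second version with raw areas as x and y.

2. Exclude weak assays, because faint signals give unstable ratios. One workable rule is to drop those with x + y below 3.

3. Set any remaining negative values to zero, since an allele cannot contribute less than nothing.

4. Calculate p = atan2(y, x)/(π/2), using radians. This places pure A signal at 0 and pure B signal at 1.

5. For each SNP, find the mean and standard deviation of p among oysters called AA, AB and BB. These show how well the clusters separate, and well-separated SNPs should give better pool estimates.

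6. Convert each pool's p to a frequency by linear interpolation through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1). Assign 0 or 1 to readings beyond the outer means. All three anchors matter because homozygotes can stay far from the ends even after subtraction, in shrimp sometimes by about a quarter of the scale. A heterozygote-only correction leaves that offset in place.

7. Compare both versions of the control pool estimates with frequencies counted from their members' genotypes. Look closely at rare alleles, whose weak but real peaks could be erased by subtraction.

8. Keep subtraction where it improves cluster separation without increasing control pool errors. Elsewhere, report the spat frequencies from raw areas, calibrated against their own three genotype means.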